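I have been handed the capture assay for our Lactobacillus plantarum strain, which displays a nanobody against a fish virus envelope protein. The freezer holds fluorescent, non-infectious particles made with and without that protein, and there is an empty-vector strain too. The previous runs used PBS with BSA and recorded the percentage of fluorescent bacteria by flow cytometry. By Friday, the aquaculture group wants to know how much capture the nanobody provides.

My instinct is to subtract the envelope-free signal, but that could understate capture. Those particles can be stickier than envelope-bearing ones, probably because their producer-cell glycoproteins bind bacterial lectins, which BSA leaves open. I'll add 50 mM methyl-α-D-mannopyranoside during binding to compete for those sites. Support comes from just one other strain and particle system, so I'll test both particles on both strains, with and without sugar. I want background to fall severalfold while capture holds. Then I'll report display minus empty-vector signal, using envelope-bearing particles in sugar.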